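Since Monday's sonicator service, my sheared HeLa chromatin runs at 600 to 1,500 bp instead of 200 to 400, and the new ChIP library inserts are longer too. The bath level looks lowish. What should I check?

Check the water level first. Bath sonicators are very sensitive to it, and a low fill after servicing could explain both the longer chromatin and the longer inserts. Refill to the mark with the water type the manufacturer specifies, cool it to your usual temperature, and degas if your model requires it, typically for at least 30 minutes on a Covaris.

Next, compare the power, cycle times and any duty factor with your notes, since servicing can reset programs. Make sure the holder sits at the right height and rotates if it should, that any intensifier was refitted, and that your tubes and sample volumes are unchanged.

Then shear spare chromatin, ideally from a batch that worked before Monday, for half, one and one and a half times your usual duration. Reverse the crosslinks, treat with RNase and proteinase K, and purify before running it. If the usual duration gives 200 to 400 bp, you're back in business. If the old batch is still long, ask the engineer to check the output and transducer. If only new chromatin fails, look at fixation and lysis.

Undersheared chromatin that hasn't been through IP can usually be sonicated again. I'd remake the long-insert libraries if you need to compare them with earlier ones, because their peaks will be broader.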